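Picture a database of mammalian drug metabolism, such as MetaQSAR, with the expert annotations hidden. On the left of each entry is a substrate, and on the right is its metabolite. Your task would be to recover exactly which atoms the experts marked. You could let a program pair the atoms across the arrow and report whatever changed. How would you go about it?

Your choice of program matters. With RXNMapper, you recover the exact answer for about half of MetaQSAR reactions. With LocalMapper, or by aligning the maximum common substructure, the biggest piece both molecules share, you recover two thirds. But knowing what changed still leaves you to decide which atom a chemist would name. AutoSOM adds those conventions to the alignment and tops 90% in that database. The ranking could differ in another collection, so there you would compare mappers on a hundred pairs and examine their disagreements. For MetaQSAR, choose AutoSOM.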